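A fluorescent reporter is meant to tell you how active a promoter is. Give yeast mating pheromone, though, and reporter protein can build up in each cell even when the promoter isn't specifically regulated. Nobody knows quite why, but raw brightness overstates induction.

Now take Raman microscopy, which uses scattered light to follow liquid crystal molecules turning in an electric field. Switching also changes the refractive index and distorts the focus, so two depths can seem to respond differently for largely optical reasons. In each experiment, the thing you do to the sample also alters how its signal is made.

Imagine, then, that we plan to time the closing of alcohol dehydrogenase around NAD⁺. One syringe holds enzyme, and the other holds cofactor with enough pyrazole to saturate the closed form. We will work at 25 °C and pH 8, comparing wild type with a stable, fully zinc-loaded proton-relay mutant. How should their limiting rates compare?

Our mutation is the pheromone, or the field. Our reporter production, or focus, is the trapping reaction, in which bound pyrazole gives up a proton and bonds to the cofactor. Damage the relay and that reaction can drag. So expect the mutant to look slower, possibly much slower, even if it closes almost normally.

In yeast or liquid crystals you can divide by a reference signal. Here the steps run in sequence, and a slow one conceals a fast one, so we have to change the chemistry. Flooding the enzyme with pyrazole achieves nothing, because the delay is first-order and comes after binding. Watch tryptophan fluorescence with a fast trap, 4 to 30 millimolar trifluoroethanol, while varying NAD⁺. Run pyrazole and the already ionised caprate too, on both proteins. The enzyme closes before it meets the trap, so one pair of closing and reopening constants must serve for all three. Get that pair from a global fit to the fastest trap's traces.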